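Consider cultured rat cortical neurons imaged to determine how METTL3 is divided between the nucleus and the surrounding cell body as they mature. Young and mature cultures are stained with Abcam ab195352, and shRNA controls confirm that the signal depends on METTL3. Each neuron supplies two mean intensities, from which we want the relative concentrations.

Simply dividing these intensities risks making neurons appear almost exclusively nuclear for METTL3 at both ages.

In each compartment, intensity is I = B + eP, where B is background, e is detection efficiency and P is concentration. Therefore:

(In − Bn) / (Ic − Bc) = (en / ec) × (Pn / Pc).

The measured ratio reflects concentration only when the efficiencies are comparable. For ab195352 staining, ec is very small, so the ratio inflates and cytoplasmic changes disappear into noise. Knockdown lowers P without testing whether the efficiencies match. Westerns detect both pools, but measure denatured protein. Rescaling cannot restore missing signal.

We must therefore raise ec by staining with Proteintech 15073-1-AP. Titrate against depleted neurons in both compartments. Verify detection in a positive control whose cytoplasmic METTL3 is established by clean fractionation and, ideally, tag staining. Then calculate the left-hand expression per neuron, report both intensities and check the trend against fractionation.

The evidence comes from one laboratory, so validation in rat neurons is essential.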